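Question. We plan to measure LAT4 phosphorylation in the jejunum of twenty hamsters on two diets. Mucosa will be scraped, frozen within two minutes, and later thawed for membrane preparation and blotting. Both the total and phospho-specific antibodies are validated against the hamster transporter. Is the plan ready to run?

Model answer. Antibody cross-reactivity is the obvious concern, but both antibodies are validated for this species.

More troubling is that the harvest leaves the target among substances that can alter it. Unstabilised material keeps converting to later forms, much as a respiratory virus's surface protein refolds in refrigerated antigen and escapes antibodies to its original shape. Here scraping probably brings digestive proteases into contact with ruptured cells. Full-length signals would fall, possibly concealing a diet effect.

Scraped mouse mucosa can yield LAT4 too degraded for blotting, whereas slower villus isolation retains usable protein and detectable phosphorylation changes. Hamsters may be similar, so a pilot is needed. Alongside scrapings, prepare wiped intestine washed three times in calcium- and magnesium-free PBS. Rotate it for 30 minutes with 2 mM EDTA and release villi into fresh PBS, all at 0–4°C with protease and phosphatase inhibitors. Compare intact bands and fragments before committing the cohort.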